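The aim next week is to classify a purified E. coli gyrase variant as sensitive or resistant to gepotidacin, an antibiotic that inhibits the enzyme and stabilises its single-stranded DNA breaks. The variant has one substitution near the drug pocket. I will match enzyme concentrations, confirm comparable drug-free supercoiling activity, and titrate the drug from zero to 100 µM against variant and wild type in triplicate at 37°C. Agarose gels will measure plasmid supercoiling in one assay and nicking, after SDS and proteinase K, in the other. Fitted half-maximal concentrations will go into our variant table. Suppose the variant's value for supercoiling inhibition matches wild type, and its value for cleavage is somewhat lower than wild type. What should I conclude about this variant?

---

Matching supercoiling values would suggest that gepotidacin still reaches its pocket and stops catalysis about as well as in wild type. Unequal amounts of active enzyme could distort that comparison, but your matched concentrations and drug-free activities make this unlikely.

The nicked band needs more thought, because it collects everything with a broken strand. Plasmid damaged during preparation and any nuclease that copurifies with gyrase would contribute. Neither should rise with gepotidacin, however, so your zero-drug lanes will reveal that background. Trapped complexes could also reseal during handling, but SDS denatures the enzyme quickly, and both proteins receive the same treatment.

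That leaves the step from band intensities to a table entry. A half-maximal concentration locates the midpoint of each curve relative to its own plateau, and discards the height. Imagine that wild type nicks 30% of the plasmid at saturation with a midpoint of 1 µM, while the variant nicks 5% with a midpoint of 0.5 µM. The variant looks twice as sensitive, yet at 1 µM it nicks about 3% against 15% for wild type. A substitution near the pocket could plausibly do this by preserving binding while making the bound enzyme less likely to hold the DNA open. Supercoiling would still be inhibited normally, but there would be fewer of the breaks that contribute to killing.

From those two values alone, you could conclude that catalytic inhibition is preserved, but I am confident that they cannot establish sensitivity or hypersensitivity overall. The risk is a low cleavage plateau hidden behind a reassuring midpoint. Using the same gels, record the maximum percentage of plasmid nicked above background, without scaling each enzyme to its own maximum, and add it to your table. If it is comparable to wild type or higher, call the enzyme sensitive. If it is substantially lower, call it resistant to cleavage stabilisation but still sensitive to catalytic inhibition.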